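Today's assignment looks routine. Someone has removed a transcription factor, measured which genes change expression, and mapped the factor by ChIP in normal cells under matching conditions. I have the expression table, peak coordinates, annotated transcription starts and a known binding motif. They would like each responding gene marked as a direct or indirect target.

Joining the tables is easy, but what does an empty peak column mean? Either the factor was absent or crosslinking and immunoprecipitation failed to catch it. Such failures can be common, around a third of sites for one yeast factor. I cannot assume that rate here, so I should see how many established targets these peaks include.

I need a motif scan of every promoter, extending just beyond the start site. A peak over a motif means likely direct, and having neither means likely indirect. A motif alone means candidate direct, especially when proximal. An independent ChIP experiment could settle many candidates, although it could also share our blind spots.

The remainder need a test free of crosslinking and antibodies. If the motif contains neighboring pyrimidines, I would request deep, replicated CPD-seq maps of UV damage in cells and naked DNA. After normalizing by total dipyrimidine reads, I would compute cell − naked and log2[max(cell, 10)/max(naked, 10)] around each motif on both strands. A classifier trained on known sites against coding-region motifs would score them, and real footprints should vanish in a deletion withheld from training. Until then, those rows read "binding unconfirmed."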